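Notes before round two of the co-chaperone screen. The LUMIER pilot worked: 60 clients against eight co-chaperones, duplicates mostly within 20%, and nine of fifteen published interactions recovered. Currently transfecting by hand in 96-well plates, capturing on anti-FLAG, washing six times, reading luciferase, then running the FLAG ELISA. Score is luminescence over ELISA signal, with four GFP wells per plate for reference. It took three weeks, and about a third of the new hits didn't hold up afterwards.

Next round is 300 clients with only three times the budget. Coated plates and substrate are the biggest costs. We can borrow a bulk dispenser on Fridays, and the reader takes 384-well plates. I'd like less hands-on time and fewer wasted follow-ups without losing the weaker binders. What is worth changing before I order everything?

I'll move to 384-well plates and fix the scoring before ordering. Five times the pairs on three times the budget needs smaller wells, and dividing by ELISA signal is my first suspect for the failed hits, since it inflates poorly captured baits.

First I'll check where those failures sit in the pilot. Low ELISA values would implicate the ratio, signal with every partner would suggest stickiness, and clustering by position would point to washing. I'll rescore log luminescence against each co-chaperone's own background, using the ELISA to flag missing bait as untested. Starting near three robust standard deviations, I'll tune the cutoff to keep the nine recovered interactions and confirmed new hits while dropping the failures.

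Duplicates come to 4,800 wells, or 16 plates with one co-chaperone and all 300 clients on each. Four GFP wells can't define background spread, so I'll scatter 32 negatives per plate, mixing GFP with unrelated proteins, and add strong and weak positives. Replicates go in separate transfections. I'll budget for 22 plates to cover piloting and retests, plus dispenser dead volume, and price coating white high-binding plates myself with about 20 µl of anti-FLAG at 10 µg/ml.

To save handling, I'll array DNA beforehand and reverse-transfect on Fridays, starting at 8,000 cells and 40 ng DNA per well. Monday harvest means 72 hours, so one test plate of pilot pairs comes before the bulk order. It will also compare three, four and six washes and 15 versus 25 µl substrate, judged by how well weak binders separate from negatives. Washing will be the bottleneck, so I need a plate washer or 16-channel manifold. If miniaturizing loses the weak binders, I'll screen once in home-coated 96-well plates and repeat anything promising.

Before any real follow-up, hits and borderline pairs get a cheap retest with fresh DNA at two doses. That lets me keep a generous first cutoff without chasing everything it admits.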